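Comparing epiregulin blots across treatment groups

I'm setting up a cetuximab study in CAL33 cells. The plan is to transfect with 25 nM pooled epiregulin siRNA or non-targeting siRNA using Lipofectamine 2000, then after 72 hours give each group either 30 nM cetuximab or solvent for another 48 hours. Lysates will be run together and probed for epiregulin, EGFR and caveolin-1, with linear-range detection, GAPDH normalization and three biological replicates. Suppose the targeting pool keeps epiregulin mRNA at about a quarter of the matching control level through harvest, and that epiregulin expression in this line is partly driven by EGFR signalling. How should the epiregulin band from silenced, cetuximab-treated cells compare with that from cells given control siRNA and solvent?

The band should be much weaker in silenced, cetuximab-treated cells. The siRNA leaves a quarter of the message, and cetuximab should reduce the EGFR-driven share of transcription, so both push the same way. As a rough illustration, if cetuximab alone halved the mRNA, the combination would leave an eighth of that in the control siRNA and solvent group.

Could the protein fail to follow? A lysate mainly reports cell-associated precursor, and blocking EGFR might reduce its shedding, leaving more on the cells per transcript. However, retention would have to rise more than fourfold to erase the difference, which is unlikely while basal shedding and membrane protein degradation continue. Five days from transfection is also ample for pre-existing precursor to turn over, and knockdown persists through harvest.

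Expect a clearly fainter band after GAPDH normalization, probably the faintest of the four groups. A rough estimate is a quarter of the control intensity or less, though protein need not track mRNA exactly.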